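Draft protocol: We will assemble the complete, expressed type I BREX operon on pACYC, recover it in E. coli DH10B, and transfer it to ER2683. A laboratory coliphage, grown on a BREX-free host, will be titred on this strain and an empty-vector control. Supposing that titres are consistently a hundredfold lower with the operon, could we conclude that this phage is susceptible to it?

Comments: Prior BREX methylation can shield a phage, but this stock comes from a host without the system.

The plan does propagate a potentially burdensome construct without rechecking it, which lets defective copies take over. Indeed, this operon comes back inactivated from DH10B, probably through selection, and is best recovered directly in ER2683 when intact clones are needed. Absent protection would therefore be uninterpretable.

However, you ask about protection being present. Inactivation pushes titres towards the empty-vector value, so it cannot explain a hundredfold fall. That result, if obtained, would establish susceptibility with no rebuilding.

1. Titre the same phage stock on both strains in at least three biological replicates.
2. Divide the empty-vector titre by the operon-strain titre.
3. If the supposed difference holds, report the phage as susceptible.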